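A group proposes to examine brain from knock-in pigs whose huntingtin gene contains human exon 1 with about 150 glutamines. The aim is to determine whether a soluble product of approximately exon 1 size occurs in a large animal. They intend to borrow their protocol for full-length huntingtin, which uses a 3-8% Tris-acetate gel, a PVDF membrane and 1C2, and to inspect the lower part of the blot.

The pairing of 1C2 with PVDF gives this protocol two ways to overlook its target. In truncated 140Q knock-in mouse brain, 1C2 does not pick up the exon 1-sized fragment that mEM48 reveals, and PVDF can lose it even when longer huntingtin remains visible. A good full-length band thus offers no assurance. Whether pig tissue behaves alike is unsettled, and even the mouse findings differ by laboratory, so the following conditions need a controlled first run.

Sonicate tissue from young pigs in RIPA buffer, separate whole lysate on 4-12% Tris-glycine, and transfer everything, including the stack, to nitrocellulose. Provided the allele preserves the epitope just beyond the proline-rich region, incubate with mEM48 at 1:50. Give a duplicate membrane 1C2. Both should carry wild-type pig lysate and a diluted exon 1 control with about 150 glutamines.

Markers alone are unreliable guides: a 140Q fragment runs near 50 kDa on Tris-glycine gradients but can reach 85-100 kDa on Tris-acetate. Begin with mEM48 on nitrocellulose, and identify the product by its alignment with the control and its absence from wild type.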